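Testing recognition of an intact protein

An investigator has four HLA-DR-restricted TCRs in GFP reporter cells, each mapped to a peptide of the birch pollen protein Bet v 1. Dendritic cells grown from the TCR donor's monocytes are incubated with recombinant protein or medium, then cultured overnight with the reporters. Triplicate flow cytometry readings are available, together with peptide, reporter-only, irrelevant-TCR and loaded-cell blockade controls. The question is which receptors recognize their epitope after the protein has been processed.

Comparison with unloaded cells can mislead when the presenters express the antigen themselves, because a specific receptor may then be active before anything is added. Bet v 1, however, is a plant protein that human cells do not make. The medium wells are a valid antigen-free reference, and the usual analysis applies.

For each receptor, average the percent GFP-positive cells across replicates and subtract the medium value from the protein value. Fold change may also be reported, although it becomes unstable when the baseline approaches zero. Call a response positive when the increase exceeds both replicate variation and any change in the irrelevant TCR. Confirm that HLA-DR blockade reduces it relative to the isotype control.

A receptor that responds only to peptide may recognize a poorly processed epitope, provided its baseline is low and the same protein preparation activates another reporter. GFP in reporter-only wells indicates tonic activity.

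There is no reason here to add other presenter types or knockdown experiments in search of an internal antigen source. The existing wells answer the question.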